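What if your yardstick moves? Bat ecologists often score torpor against skin temperature just before evening flight. At cool sites the skin may still be cold then, so the cutoff drops and torpor goes uncounted.

In mice, an unfamiliar injection can increase water drinking, probably through stress. Sucrose preference, calculated as a share of total intake, then falls although sucrose drinking barely changes. Both measures mislead because their reference has shifted.

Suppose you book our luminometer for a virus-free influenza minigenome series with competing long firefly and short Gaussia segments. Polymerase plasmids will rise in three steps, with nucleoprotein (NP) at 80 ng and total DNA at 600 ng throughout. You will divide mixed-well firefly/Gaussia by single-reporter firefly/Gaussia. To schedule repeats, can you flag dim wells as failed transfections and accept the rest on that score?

Your single-reporter wells can sink like the bats' reference temperature. As with the mice, the ratio then moves misleadingly, though here it goes up. You could report relief of competition while discarding the wells that reveal lost output.

Extra polymerase without NP reduces expression, especially firefly, probably by leaving NP short. Repeating those transfections won't cure this, and rescue appears only when both rise.

Pilot baseline, extra NP, extra polymerase and both, with reporters separately and mixed. Schedule repeats according to parallel baseline wells, replicate agreement and, ideally, a control independent of viral polymerase, which excludes Gaussia. Export all four raw readings, and accept rescue only where mixed-well firefly increases.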